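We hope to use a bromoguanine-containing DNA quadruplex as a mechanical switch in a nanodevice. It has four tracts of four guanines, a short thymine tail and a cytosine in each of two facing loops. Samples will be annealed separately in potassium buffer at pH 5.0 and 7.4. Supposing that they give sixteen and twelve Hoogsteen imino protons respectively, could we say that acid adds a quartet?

Your trigger could change the visibility of the reporters as well as the structure. Near a site that is trading protons, resonances may broaden beyond detection although the bonds they report remain intact. Facing cytosines can pair on an outer quartet, and its four iminos can then vanish around neutrality, probably owing to that trading. A permanent four-quartet fold could thus give exactly your result, and you would be building around a switch that never adds a layer.

Separate annealing may also produce different conformers, so fold one sample and step it through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Simply chilling the neutral tube may not slow the loops enough. Integrate at every point and follow the aromatic peaks. A new set would support refolding. If the fingerprint and conformer ratios persist, especially with the missing iminos returning in alkali, favour four quartets throughout and use the acidic count.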